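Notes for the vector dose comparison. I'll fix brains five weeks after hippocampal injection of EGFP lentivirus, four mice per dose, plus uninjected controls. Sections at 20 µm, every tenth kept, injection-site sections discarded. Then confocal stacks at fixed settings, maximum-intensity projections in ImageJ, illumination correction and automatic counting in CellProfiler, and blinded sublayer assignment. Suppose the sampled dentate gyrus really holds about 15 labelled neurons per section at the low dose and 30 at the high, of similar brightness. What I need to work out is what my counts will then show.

The counts will follow the true numbers if each labelled soma has about the same chance of becoming one detected object at both doses. Similar brightness and fixed acquisition settings favour that, and discarding the injection-site sections removes the worst crowding and damage-related autofluorescence.

The main way to lose proportionality is for the maximum-intensity projection to merge cells at different depths. Granule cells are tightly packed, but only the labelled ones matter. As a rough estimate, a section contains 0.1–0.2 mm² of granule cell layer, and two somata about 10 µm across touch in projection when their centres fall within 10 µm. With 30 scattered cells, roughly 5–10% would touch another, compared with half that at 15. Each merged pair loses only one count, and CellProfiler can separate many pairs, so the loss should be a few percent. Clustering would increase it, but reducing a twofold difference to 1.5-fold would require losing a quarter more of the cells at the high dose. That is unlikely at this sparse labelling in 20 µm sections.

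EGFP also fills dendrites, and bright processes or cut soma fragments could be counted as cells. Size and shape filters should reject most of these, while the remainder would scale approximately with labelled cell number, affecting the absolute counts more than their ratio. Sampling every tenth section prevents the same neuron from being counted twice, and the uninjected brains will show the background from autofluorescence.

The counts should therefore be close to 15 neurons per section at the low dose and 30 at the high dose, with uninjected controls near zero. The approximately twofold difference should be preserved, perhaps with slight compression from occasional merged cells. That result describes the sampled dentate gyrus outside the injection site, and the workflow is suitable for the comparison as planned.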